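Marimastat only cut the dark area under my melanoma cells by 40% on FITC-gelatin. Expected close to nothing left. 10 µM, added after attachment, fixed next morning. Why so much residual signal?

Most likely the cells started degrading before the marimastat went in. Active cells can make holes within an hour or two of plating, and those holes are permanent, so your morning measurement includes everything done during attachment. A dose of 10 µM should be ample for MMP-dependent degradation.

Next time, pretreat the suspension for 30 minutes and seed into medium already containing the drug. Alongside, repeat your original schedule and fix one extra coverslip at the moment you add marimastat. If that coverslip already has about as much dark area as the treated one has next morning, you have your explanation. Include matched DMSO and an unseeded coverslip.

The second possibility is that some of the dark area isn't proteolysis. Melanin can absorb enough light to cast shadows, so if your line is pigmented, check whether the spots match granules in brightfield. Cells can also tear the gelatin by pulling on it, leaving sharp-edged gaps with bright rims or wrinkles, which marimastat shouldn't prevent. Look in both groups, exclude any tears before thresholding and report their area separately. If they're common, use fresh 0.5% glutaraldehyde when coating, and try stronger crosslinking or a shorter incubation for all conditions. Overlay your analysis masks on the raw images as well, since a generous threshold counts shading and coating flaws. You can check all of this on the slides you have.

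If proper holes still form with drug present from the start, try a fresh marimastat aliquot and compare it with 25 µM GM6001. If both leave the same residue, other proteases become plausible, including cathepsins and the serine protease FAP, which some melanoma lines express. Adding 10 µM E-64d alongside marimastat is a reasonable first test for cysteine cathepsins. Check that the cells remain healthy and spread.

For later experiments, you can use the timing to your advantage by plating in marimastat overnight, washing it out thoroughly and fixing 4 to 6 hours later, which gives every coverslip the same starting point.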